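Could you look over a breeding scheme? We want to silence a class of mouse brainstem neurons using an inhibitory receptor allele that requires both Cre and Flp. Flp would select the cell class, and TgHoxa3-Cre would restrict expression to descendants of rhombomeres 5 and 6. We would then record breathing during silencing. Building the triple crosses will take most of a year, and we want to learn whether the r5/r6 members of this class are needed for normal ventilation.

A silencing result comes only from cells in which both recombinases have acted, so any neuron that Cre skips keeps working. TgHoxa3-Cre skips part of r6 at E11.5, whereas MafB-Cre recombines the whole segment. Normal breathing in your design could simply mean that the important cells were spared.

Before building the triple crosses, breed each driver to one reporter. Collect embryos when your class is specified, mark the r6/r7 boundary with Hoxb4, and calculate the labeled fraction of your neurons per animal. Follow up with older animals to check each mature group, and confirm recombination of the silencing allele itself.

If TgHoxa3-Cre labels your target population completely, it will serve. If MafB-Cre adds cells, look for recombination in r7 and for late Cre expression in those neurons. If you rule both out, assign the extra cells to caudal r6. If you find either, describe any breathing effect as belonging to the MafB-Cre lineage without assigning a segment.

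Unless the pilot shows that TgHoxa3-Cre reaches every target, build the colony around MafB-Cre.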